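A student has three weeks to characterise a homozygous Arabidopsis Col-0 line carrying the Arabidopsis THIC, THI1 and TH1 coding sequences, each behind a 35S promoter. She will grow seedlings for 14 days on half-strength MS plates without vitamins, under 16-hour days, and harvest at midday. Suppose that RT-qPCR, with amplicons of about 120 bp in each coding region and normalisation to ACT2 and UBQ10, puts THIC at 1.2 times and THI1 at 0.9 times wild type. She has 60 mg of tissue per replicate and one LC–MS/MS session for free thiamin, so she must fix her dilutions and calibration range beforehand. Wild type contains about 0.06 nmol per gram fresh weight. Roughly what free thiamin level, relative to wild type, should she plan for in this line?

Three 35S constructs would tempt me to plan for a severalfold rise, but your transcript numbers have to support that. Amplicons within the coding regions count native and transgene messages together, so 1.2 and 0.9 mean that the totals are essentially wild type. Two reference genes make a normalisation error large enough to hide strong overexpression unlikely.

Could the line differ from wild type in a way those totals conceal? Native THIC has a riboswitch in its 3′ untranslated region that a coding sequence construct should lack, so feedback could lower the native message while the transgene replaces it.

Arabidopsis THI1 has no such riboswitch, but that removes only one way of turning a gene down. To forecast normal thiamin, I would have to assume both that native THI1 holds steady and that the vitamin follows total message at midday. Neither has been tested here. Equally, nothing in your numbers shows that either assumption fails, so argument alone cannot take me to a large increase.

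It appears from a small amount of experimental data, rather than from any calculation, that both assumptions are unsafe. Seedlings carrying THIC and THI1 transgenes together can show ordinary totals for both while holding well over ten times the usual free thiamin. The native copies seem to be repressed, although nobody has established how this happens for THI1.

I would therefore plan for a rise of tenfold or more, meaning at least 0.6 nmol per gram and possibly a little over 2. Her 60 mg in 0.5 mL would give about 7 nM for wild type and roughly 70 to 300 nM for the line, assuming full recovery. Standards from 2 to 700 nM will cover both without further dilution. Not every line accumulates that much, so she should first run a transgene-specific qPCR, with wild type as the negative control, to see whether her constructs are expressed.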